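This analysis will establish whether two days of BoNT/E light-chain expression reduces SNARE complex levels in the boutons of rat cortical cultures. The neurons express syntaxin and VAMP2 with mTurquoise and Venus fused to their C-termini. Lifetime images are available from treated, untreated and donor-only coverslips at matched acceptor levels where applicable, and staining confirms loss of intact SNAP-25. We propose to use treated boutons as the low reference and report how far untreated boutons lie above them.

Silenced boutons make a misleading reference when the tags are N-terminal, because the two uncleaved SNAREs remain associated there and still produce FRET. Our tags are C-terminal and report only post-fusion cis complexes, which nearly vanish after two days without exocytosis. The persistent association is thus invisible to these probes, and the proposed comparison stands. We will fit the bound fraction in each group, expect treated boutons to lie near donor-only background, and report untreated minus treated as the cis signal lost through silencing. No residual bouton term is needed.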